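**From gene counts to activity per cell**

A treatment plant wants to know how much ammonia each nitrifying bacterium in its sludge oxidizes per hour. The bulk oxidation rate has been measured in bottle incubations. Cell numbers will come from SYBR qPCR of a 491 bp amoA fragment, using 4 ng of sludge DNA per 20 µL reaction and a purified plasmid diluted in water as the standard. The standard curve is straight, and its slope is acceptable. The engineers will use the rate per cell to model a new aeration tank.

The rate per cell is the bulk rate divided by the cell count, so any overcount makes the cells look sluggish by the same factor. Here the count is at risk. With long amplicons, wells holding almost no DNA, such as these standards, can amplify much less efficiently than DNA-rich samples. The standards cross the threshold late, and sample counts can come out severalfold too high. A respectable standard curve does not exclude this.

Secure the count before dividing.

1. Linearize the plasmid, and choose a carrier DNA without primer binding sites, such as pUC19. Linear standards can still need carrier.
2. Add carrier to the master mix shared by standards, samples and blanks, starting at 0.05 ng/µL final. Each 20 µL takes 10 µL of 2x mix, primers at 0.2–0.4 µM each, 1 µL of 1 ng/µL carrier, template and water.
3. Pilot 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and typical sludge extracts. Higher doses can give misleading efficiencies above 100%.
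4. Export fluorescence without baseline subtraction, normalized to ROX if used. In LinRegPCR, estimate each baseline and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1).
5. Keep the lowest dose at which standards and samples agree within the 70–110% range.
6. Recalculate copies at thresholds spanning a tenfold range. Drift suggests a remaining mismatch.
7. Confirm negative blanks and unchanged melt peaks, and test inhibition separately. If possible, quantify known genomic DNA at high and low concentrations.

Now convert the counts to copies per liter, divide by amoA copies per cell, and divide the bulk rate per liter by that cell density.

The evidence for carrier comes from one laboratory, and some master mixes may not respond, so let the pilot decide for yours.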